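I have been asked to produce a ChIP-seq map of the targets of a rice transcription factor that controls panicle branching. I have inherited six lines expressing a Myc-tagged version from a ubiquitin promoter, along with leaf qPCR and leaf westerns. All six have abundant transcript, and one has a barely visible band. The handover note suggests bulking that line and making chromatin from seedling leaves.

Before I order libraries, I need to know that my starting material contains the factor. These blots leave that in doubt. A ubiquitin promoter supplies RNA widely, but leaves may degrade a protein that persists in its normal territory. Leaf chromatin could give me mostly background, and the five blank lines might be perfectly usable.

I will therefore redo the selection. First I will look up the native gene's peak, which I expect in very young panicles. Then I will blot that stage beside leaves, with wild-type samples of each, keeping positive siblings for seed. Native expression is only a guide, so I need to see a specific band before comparing all six lines there.

Meanwhile, I will treat leaf protoplasts from a blank line with 50 µM MG132 or DMSO and sample at zero, two and four hours. An inhibitor-dependent band would implicate the proteasome. Adding MG132 only to the chromatin buffer would be too late.

Once mutant complementation shows that the fusion works, I will collect chromatin from the verified tissue and stage.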